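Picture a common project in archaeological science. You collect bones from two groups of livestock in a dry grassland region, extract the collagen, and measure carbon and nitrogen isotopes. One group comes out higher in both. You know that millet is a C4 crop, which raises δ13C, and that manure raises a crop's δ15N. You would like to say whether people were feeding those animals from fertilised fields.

Before you say so, ask what the animals would look like if nobody had fed them. Wild C4 herbs can have higher δ15N than C3 herbs growing right beside them. In semi-arid northern China, expect a gap of a couple of per mil: perhaps one for a foxtail grass, and as much as five for an amaranth. An animal eating more of those plants rises in both isotopes. Ignore that, and you overstate the case for manuring.

So first, put a number on the gap. Call it D, wild C4 minus wild C3 δ15N. Compare plants within the same unmanured sites, because climate moves the baseline, and weight them by what the animals probably ate. Without local plants, try 2.3‰ in comparable grassland and explore 1–5‰.

Second, turn δ13C into each group's C4 fraction, f. If the forages have different nitrogen concentrations, N4 and N3, use f × N4 divided by the sum of f × N4 and (1 − f) × N3.

Third, multiply D by the difference in f. Trophic enrichment cancels for comparable animals. Going from a quarter C4 to three quarters gives you about 1.2‰ from wild plants alone.

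Fourth, and this is the step to remember, subtract that from your observed difference. Carry along the uncertainty in D, diet and group means. A single plant species can scatter by a few per mil across a region.

Finally, read the remainder. If you cannot tell it from zero, wild forage is sufficient, though crops may still have been fed. If it is clearly positive, manure joins dry pasture, dung-enriched pasture and physiology as a suspect.

Be aware that the evidence is thin and mixed, and perennial C4 grassland needs its own baseline. Run zero and negative offsets as well. Then plot δ15N against C4 fraction for wild herbivores of the same period, whose slope estimates D, and look at the charred crops.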